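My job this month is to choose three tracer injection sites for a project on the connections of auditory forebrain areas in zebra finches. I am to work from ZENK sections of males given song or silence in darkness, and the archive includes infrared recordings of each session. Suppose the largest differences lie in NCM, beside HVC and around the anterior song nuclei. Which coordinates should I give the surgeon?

The tracer will label connections wherever I put it, so nothing later in the project will warn me if a site isn't auditory. I have to settle that now.

Two of these candidates worry me. Hopping induces ZENK lateral to HVC and around the anterior song nuclei, without any need for hearing or vision, and song can provoke hopping in the dark. Ranking by song minus silence could have us tracing movement circuits.

First I need both groups' recordings scored by someone who hasn't seen the sections. No standard stillness cutoff exists, so I'll fix one for all birds. Then I'll rebuild the map from awake, still listeners and awake, still controls, with movers in a separate table. That shrinks the sample and may favor less responsive birds, so I may need more animals. I won't reject sites on location alone, since some tissue responds to both hearing and movement.

The surgeon gets only sites where still listeners exceed still controls. Any site raised only in movers waits for a movement-only group.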